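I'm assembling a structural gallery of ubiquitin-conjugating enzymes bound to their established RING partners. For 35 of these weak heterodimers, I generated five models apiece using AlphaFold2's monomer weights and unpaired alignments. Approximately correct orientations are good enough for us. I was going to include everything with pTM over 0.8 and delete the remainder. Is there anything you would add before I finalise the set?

Hold off deleting, because you could lose usable poses. Approximately correct models can have middling pTM, and switching to interface pLDDT barely helps. Interaction energy distinguishes them from misdocked models more reliably.

Put everything through Rosetta FastRelax with unramped backbone and side-chain coordinate constraints, so clashes cannot swamp the signal. Next, obtain cross-interface energies from InterfaceAnalyzer using REF15. Keep models at roughly −16 units or lower, treating confidence as corroboration. Since not every group finds this advantage, verify it, and adjust the threshold, against crystallised E2–RING pairs.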